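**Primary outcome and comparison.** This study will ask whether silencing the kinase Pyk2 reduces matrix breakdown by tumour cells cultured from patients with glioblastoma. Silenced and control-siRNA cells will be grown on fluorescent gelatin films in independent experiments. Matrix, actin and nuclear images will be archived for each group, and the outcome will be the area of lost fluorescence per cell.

Pyk2-silenced cells from some primary human glioblastoma lines tear gelatin, creating gaps that thresholding mistakes for digestion and that could obscure a reduction. We will therefore review every group's raw images for sharp gaps adjoining bunched, bright film. Where these occur, sample fields will be scored with and without blinded exclusion of tears and folds, using a common threshold and nuclei from matching regions. Because exclusion is unvalidated, torn area and cell losses will be reported. Concordant results will retain the standard score, and discordant results will both appear. Groups with inseparable tearing and digestion will support no degradation conclusion.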